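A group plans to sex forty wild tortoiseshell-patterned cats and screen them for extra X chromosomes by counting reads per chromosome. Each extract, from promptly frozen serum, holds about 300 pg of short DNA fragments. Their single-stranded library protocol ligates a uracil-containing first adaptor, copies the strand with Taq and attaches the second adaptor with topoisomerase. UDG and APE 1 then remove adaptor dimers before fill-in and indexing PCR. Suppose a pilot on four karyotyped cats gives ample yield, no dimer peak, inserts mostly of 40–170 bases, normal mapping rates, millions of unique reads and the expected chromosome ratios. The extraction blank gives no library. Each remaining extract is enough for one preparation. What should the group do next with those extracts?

Each extract holds about 300 pg, or roughly a hundred haploid genomes. That would be thin for genotyping one locus, but as short fragments it amounts to billions of molecules, so even modest recovery supports chromosome counting.

Those fragments first receive the uracil-containing adaptor and are copied. A proofreading archaeal polymerase might stall at uracil, but Taq reads through it. Topoisomerase then attaches the second adaptor, either to a copied insert or to leftover first adaptor. Poor joining would reduce complexity, and excess side products would leave dimers, yet the pilot gave millions of unique reads and no dimer peak.

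UDG and APE 1 next cut wherever they find accessible uracil, which raises the possibility of destroying real library molecules along with dimers. The newly copied strand contains ordinary thymine, however, and promptly frozen serum DNA should carry little deamination. More decisively, ample yield with inserts of 40 to 170 bases shows that useful molecules survive this very step.

PCR could then amplify contaminants or favour certain base compositions. The empty blank and normal mapping argue against substantial reagent contamination, while correct ratios in four karyotyped cats show that any bias is small enough for this measurement. The remaining extracts are the same kind of material, so I see no reason for them to behave differently.

Finally, reads become chromosome doses. An XXY cat should show a female-like X dose together with Y reads, a difference far larger than counting noise. An XX/XY chimera should show intermediate doses. Low-level mosaicism could escape detection, but changing the library chemistry would not cure that, and would expose irreplaceable extracts to an untested method.

The group should prepare the remaining extracts with the piloted protocol unchanged and sequence them to similar depth, using the karyotyped cats as references. I would work in modest batches with a blank in each, so that one mishap cannot consume everything. I am confident that going ahead is right.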